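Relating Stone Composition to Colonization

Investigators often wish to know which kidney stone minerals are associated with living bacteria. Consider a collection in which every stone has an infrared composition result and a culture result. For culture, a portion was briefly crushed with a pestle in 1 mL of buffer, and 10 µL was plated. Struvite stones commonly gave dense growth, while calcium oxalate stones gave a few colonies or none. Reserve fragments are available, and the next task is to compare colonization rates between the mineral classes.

The comparison is only as sound as the negative cultures. Densely colonized stones grow after almost any preparation. Lightly colonized ones lie close to the plating limit of 100 colony-forming units per mL, where cells left within uncrushed pieces can decide the result. Missed positives will therefore fall mainly in the low-count class and may exaggerate the association with struvite.

Reprocess all classes uniformly by bead beating before comparing them. A weighed fragment, metal beads and 1 mL of sterile buffer are shaken in a reinforced tube for 15 seconds at roughly 8,000 rpm. One brief cycle should produce a slurry, and its improved release appears to exceed any loss of viability. Blood and MacConkey plates each receive 10 µL and are held at 37°C in 5% carbon dioxide for 48–72 hours. Sparse growth is identified and checked against blanks and urine isolates before the rates are recalculated.

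The size of the benefit is not well established. Processing randomized portions of equal mass by both methods shows how much each class is affected locally.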